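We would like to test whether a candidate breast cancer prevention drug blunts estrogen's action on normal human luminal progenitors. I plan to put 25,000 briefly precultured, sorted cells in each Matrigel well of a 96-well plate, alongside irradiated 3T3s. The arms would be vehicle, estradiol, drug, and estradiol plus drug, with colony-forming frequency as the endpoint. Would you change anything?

The customary feeders push that frequency up by themselves, leaving little estradiol effect for your drug to blunt. Omit them from the gels and seed 50,000 progenitors. After a week's growth, expect seven days of 10 nM estradiol to roughly double the frequency.

Findings vary by laboratory, so first compare vehicle and estradiol with and without feeders at that density. PGR, GREB1, H19 and ESR1 at 24 hours make a tentative responsiveness panel, and flat PGR and TFF1 alone shouldn't disqualify cells. Then run your four arms feeder-free.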